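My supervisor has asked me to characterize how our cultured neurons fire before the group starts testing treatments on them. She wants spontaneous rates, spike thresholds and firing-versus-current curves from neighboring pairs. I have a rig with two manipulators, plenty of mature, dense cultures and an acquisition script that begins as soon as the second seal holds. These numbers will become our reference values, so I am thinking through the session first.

The script's start time has to change. Fluid leaving the tip and pressure on the membrane open mechanosensitive channels, sending a calcium wave into roughly a third of the surrounding neurons. For a few minutes, those cells have thresholds a couple of millivolts lower and give about a quarter more evoked spikes. Our reference values would include that disturbance.

I can't avoid it by loading the pipette with bath solution, and neither TTX nor synaptic blockers would halt the spread. Input resistance and capacitance would look normal throughout. What I need is time, so my sequence will be as follows.

1. I will patch the first neuron, allow it 10 minutes to recover, and measure its threshold and firing curve before lowering the other pipette.
2. I will bring that pipette in with just enough pressure to keep it clean.
3. Meanwhile, I will record the first cell's voltage. A slow depolarization lasting tens of seconds flags a likely responder, with or without spikes. Its lag should be about distance divided by 50 µm/s, or 4 seconds at 200 µm.
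4. I will release pressure, seal and write down the time. Every further approach, even a miss, returns the clock to zero.
5. **I will then leave both cells for 10 minutes, never under 5.** None of that interval counts as baseline, and future treatment groups get the same delay.
6. I will log spontaneous activity, including cell-attached spikes, and finish with current steps.

Recovery is only roughly mapped, in dense rat cortical cultures at room temperature, and delaying the sealed cell's own log is a precaution. In pilot pairs, I'll therefore repeat the steps around 2, 5 and 10 minutes against each cell's baseline, keeping responders separate so that unaffected cells don't dilute the change. I'll also count cell-attached spikes per minute. The final delay must leave threshold and gain restored and that count steady.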